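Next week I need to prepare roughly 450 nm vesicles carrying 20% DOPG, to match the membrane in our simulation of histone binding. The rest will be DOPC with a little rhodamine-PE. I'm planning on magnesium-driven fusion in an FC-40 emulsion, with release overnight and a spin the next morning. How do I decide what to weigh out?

Weighing out 20% risks a large overshoot. With an 84:15:1 mix, this route retains DOPC and dye only about a third as well as DOPG.

I'll compare a first batch with its input by LC-MS/MS with internal standards. Each lipid's final-to-initial standardized signal, normalized to DOPG's, gives its retention. I'll divide my target fractions by those retentions and rescale to 100%. Values of one third would suggest about 8% DOPG.

Retention could change at that ratio, so I'll make a pilot with the workflow unchanged, and scale up once its composition, size and count are acceptable.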